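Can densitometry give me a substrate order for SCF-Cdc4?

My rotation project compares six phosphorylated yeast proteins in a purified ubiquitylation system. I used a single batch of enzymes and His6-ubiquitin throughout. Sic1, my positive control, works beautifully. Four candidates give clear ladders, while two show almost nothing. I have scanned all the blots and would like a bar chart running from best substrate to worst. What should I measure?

Rerun all six with untagged ubiquitin before charting anything. His6 can suppress modification of certain substrates and spare others, so success with Sic1 doesn't make the comparison fair.

Alongside, repeat Sic1 and both weak candidates with equally concentrated His6-ubiquitin under identical conditions. If only a weak candidate does better without the tag, your original order was biased. Evidence on how often this happens is scant, so check directly.

Blot for each substrate, measure its unsaturated, unmodified band U over time, and chart the initial ligase-dependent slope of 1 − U(t)/U(0) from the untagged reactions.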